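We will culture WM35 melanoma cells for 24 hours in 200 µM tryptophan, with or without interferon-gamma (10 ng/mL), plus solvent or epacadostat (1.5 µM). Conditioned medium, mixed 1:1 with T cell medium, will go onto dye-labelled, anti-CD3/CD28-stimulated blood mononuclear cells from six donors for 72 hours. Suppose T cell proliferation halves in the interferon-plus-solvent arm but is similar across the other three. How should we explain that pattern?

Interferon-gamma induces IDO1, which converts tryptophan to kynurenine, and epacadostat blocks that enzyme. Carried-over interferon could act directly on the mononuclear cells, but it is equally present in the interferon-plus-epacadostat arm, where proliferation is normal. Epacadostat alone gives no boost, arguing against a general stimulatory effect. Tryptophan starvation is unlikely because the cultures start with a large excess, and fresh RPMI-type medium would restore roughly 12 µM even after complete depletion, ordinarily enough for proliferation. Meanwhile, the transferred medium could supply tens of micromolar kynurenine. We will therefore read the pattern as interferon-induced, IDO1-dependent suppression of T cell proliferation, most likely through kynurenine and related metabolites released by the melanoma cells.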